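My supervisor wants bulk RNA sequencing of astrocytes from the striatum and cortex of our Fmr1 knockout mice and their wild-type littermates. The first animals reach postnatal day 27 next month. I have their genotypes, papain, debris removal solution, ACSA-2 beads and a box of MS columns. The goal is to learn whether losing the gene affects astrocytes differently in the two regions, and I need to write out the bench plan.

Taking out O4-positive cells before ACSA-2 labelling is the step I cannot afford to overlook. These oligodendroglia stay in the suspension after debris removal and may form a third of the eluate, holding astrocyte purity to about 60%. Some probably carry ATP1B2, which ACSA-2 binds, so extra columns are unlikely to help. Depletion should get me near 85%, with O4-positive cells down to about 6%.

My buffer will be chilled PBS with 0.5% BSA. Incubations are at 2–8°C, and spins are 10 minutes at 300 × g. I will check these amounts, meant for up to ten million cells, against the datasheets.

1. I pool about five mice per regional replicate, dissociate with papain, and clear debris and red cells.
2. I block Fc receptors for 10 minutes, then add the specified dose of anti-O4 beads for 15 minutes.
3. I wash, spin, resuspend in 500 µL and load a rinsed MS column on the magnet. I keep the flow-through and all three 500 µL washes.
4. I pellet that fraction and label it for 15 minutes with 10 µL ACSA-2 beads in a final 100 µL.
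5. I wash, spin and load a fresh column in 500 µL. After three more washes, I elute in 1 mL away from the magnet, then repeat on another column.
6. I set aside a staining aliquot, and pellet and lyse the remainder. Striatum may need an ultra-low-input library.

Those purity estimates rest on slender evidence, so I will rehearse on a split suspension, with and without depletion, checking yield, viability, ACSA-2 and O4. If O4-positive cells are already rare, I can drop the step. If they stay well above 5–10% of live singlets, I will titrate the beads or deplete twice. Every region and genotype needs checking, because unequal carry-over can create false hits.

Microglia are not removed by these beads, and some oligodendroglia will remain. I will distrust microglial or myelin hits until in situ hybridization locates them within astrocytes.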